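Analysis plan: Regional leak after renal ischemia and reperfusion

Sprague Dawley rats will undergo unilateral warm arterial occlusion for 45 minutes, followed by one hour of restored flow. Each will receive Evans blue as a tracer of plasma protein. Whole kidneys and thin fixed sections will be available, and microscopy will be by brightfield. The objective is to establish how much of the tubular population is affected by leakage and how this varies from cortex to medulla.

**Primary readout.** Leak will be mapped by albumin immunostaining. Blue tubules will not serve as the endpoint, because escaped dye goes unseen in these sections even when the organ is deeply colored. Counting them would suggest almost no leak amid widespread albumin. Immunostaining is adopted as a workable method, without a claim that it has proved better on matched sections.

**Gross assessment.** Dye will be given intravenously, at 50 mg/kg in 1 mL of saline, about five minutes before unclamping. Injured kidneys and dye-exposed nonischemic controls will be weighed, bisected and photographed. We expect uniformly dark blue injured tissue and pale control cortex with blue vessels. Relative weight, calculated as 100 × kidney weight / body weight, will be supporting evidence only, since trapped blood adds both mass and color.

**Blood entry.** Blue red cells in unstained sections will be recorded as blood that arrived after injection.

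**Staining.** After endogenous peroxidase is quenched, the initial protocol will use rabbit monoclonal anti-albumin (1:1000 in 10% goat serum, overnight, 4 °C), peroxidase-conjugated secondary (1:400, 50 minutes), diaminobenzidine (DAB, five minutes) and hematoxylin (one minute).

**Acceptance.** Because hemoglobin develops DAB unaided, injured tissue will also be run without primary antibody and with DAB alone. Scoring will begin once these slides show no background that could pass for tubular albumin.

**Scoring.** A tubule will initially count as positive if its lumen is brown or its cytoplasm is diffusely stained. Lightly stained vessels and small absorption droplets occur normally and will be excluded. Each zone will receive a value of 100 × positive tubules / tubules examined, with the rat as the unit of analysis.

**Interpretation.** Staining locates albumin without establishing when or how it arrived. Conclusions about regional leak will rest on the difference in albumin scores between injured and control kidneys.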